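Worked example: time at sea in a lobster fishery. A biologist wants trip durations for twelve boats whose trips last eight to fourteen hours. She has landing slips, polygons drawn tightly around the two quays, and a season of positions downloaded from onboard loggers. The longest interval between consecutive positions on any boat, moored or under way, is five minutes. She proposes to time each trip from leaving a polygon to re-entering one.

Her proposal is sound. Polygon rules merge or mistime trips when units fall silent around a port call, and the stop must then be inferred from distance, speed, gap length and landings. Here no interval exceeds five minutes, so every unloading leaves positions at the quay. The tight polygons also leave almost no travel time to add. She should take the first position outside as departure and the first one back inside as arrival, then subtract. Each end is accurate to about five minutes, which is ample for trips of this length.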